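When a blocker dampens two connected processes, we tend to credit both effects to the one on the label. Take GSK2606414, which inhibits the stress sensor PERK. Late in a viral infection of lung cells, it also partly reduces phosphorylation of another sensor, IRE1α. Nobody knows whether that is crosstalk or off-target inhibition, but a supposed PERK effect may involve both.

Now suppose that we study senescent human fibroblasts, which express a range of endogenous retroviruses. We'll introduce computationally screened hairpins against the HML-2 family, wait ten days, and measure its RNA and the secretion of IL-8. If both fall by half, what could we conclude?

Put HML-2 where PERK was, and the remaining families where IRE1α was. Their RNA may also provoke inflammation, and we haven't looked at it. Were it falling too, we'd award HML-2 more than its due.

We have reason to look. In monocytic cells, knocking down this family can lower distant families that the hairpins aren't predicted to touch. Possibly, reduced interferon or NF-κB signalling turns down their promoters, something no sequence search could foresee. To find out whether fibroblasts show the same spread, choose about five families by expression, including distant ones, and measure them with each hairpin separately, using non-targeting and no-reverse-transcriptase controls. If they stay level, claim specificity within that panel. If they drop, attribute the IL-8 change to a knockdown involving several families.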